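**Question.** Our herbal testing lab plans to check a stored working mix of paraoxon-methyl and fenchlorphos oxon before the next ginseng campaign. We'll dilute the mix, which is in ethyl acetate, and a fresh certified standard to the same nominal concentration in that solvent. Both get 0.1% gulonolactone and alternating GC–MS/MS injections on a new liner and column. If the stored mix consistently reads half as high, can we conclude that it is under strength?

**Best answer.** Before treating a low response as a low amount, ask whether the sample contains interfering material that the reference lacks. With these compounds, a factor of two sounds familiar. In an herbal extract, they can read about half against solvent standards instead of being enhanced, possibly because the matrix interacts with gulonolactone, even though that protectant helps other analytes.

That effect needs herbal matrix, and you have none. Both vials contain the same solvent and protectant, and the new liner and column carry no plant deposits. Alternating the injections also covers drift.

So yes, the mix would be at about half its labeled strength. Take the comparison at face value, discard the mix, and prepare another from the certified standard.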